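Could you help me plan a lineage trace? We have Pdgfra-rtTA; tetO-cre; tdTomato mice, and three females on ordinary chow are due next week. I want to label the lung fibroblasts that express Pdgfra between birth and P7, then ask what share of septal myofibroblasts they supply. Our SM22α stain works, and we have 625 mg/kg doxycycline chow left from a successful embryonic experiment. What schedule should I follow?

A cell turns red only when enough doxycycline reaches it for rtTA to switch on Cre. Your embryos received the drug across the placenta, but newborns depend on milk, which probably carries too little. With chow alone, many myofibroblasts could stay unlabeled and appear to come from another source. You should therefore inject the pups themselves.

Keep the females on ordinary chow until delivery to avoid labeling embryonic lineages. At P0, weigh each pup and give it 100 mg/kg doxycycline intraperitoneally. At 10 mg/mL in sterile saline, a 1.4 g pup needs 14 µL. Use a 30-gauge or finer needle and watch for leakage. Then feed the dams your doxycycline chow until P7. Injecting the mothers would still leave you relying on milk.

The advantage over chow is reportedly large but has not been quantified, so check your first litter. Count the fraction of PDGFRα-positive cells that are red, and confirm that undosed pups of the same genotype show only rare labeling. If coverage is poor, review your injections before piloting repeat doses.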